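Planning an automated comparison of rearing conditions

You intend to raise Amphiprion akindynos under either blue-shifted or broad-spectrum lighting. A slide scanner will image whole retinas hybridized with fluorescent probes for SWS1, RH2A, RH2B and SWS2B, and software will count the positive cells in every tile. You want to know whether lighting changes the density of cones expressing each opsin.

Problem to expect: Hybridized wholemounts of this species generally give lower densities and more scatter between animals than fixed, unhybridized retinas. Scanning every tile cannot recover cells that show no signal. There is no dependable figure for the deficit, so you cannot apply a standard correction.

Possible causes: Processing might detach photoreceptors. Alternatively, cones might remain but escape detection through uneven probe entry, degraded RNA or image processing.

Main remedy:

1. Allocate retinas from both lighting groups to fixation without hybridization. This takes more tissue but gives higher densities and steadier maps.
2. Use hybridized retinas to confirm identities in each group. Normally SWS1 fills the single cones, while RH2A and RH2B occupy opposite members of almost every double cone.
3. Where those identities hold, count by morphology in the unhybridized retinas. Single cone density serves for SWS1, and double cone density serves for each RH2 opsin.

Additional steps for SWS2B:

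4. Map this label directly in several fish per group, because it marks only some single cones. Plot very sparse cells individually. Recurrence supports the pattern without verifying its density.
5. For absolute numbers, pair a hybridized eye with its unhybridized fellow. Using SWS1, count fluorescence and brightfield in identical tiles, including faint ones and strong ones. Compare with equivalent tiles in the fellow eye after accounting for shrinkage.
6. Treat a brightfield deficit as a sign of cell loss, and trust the fellow eye. For a purely fluorescent deficit, improve labelling or count whole cone types in brightfield. Agreement lets you use that probe's densities as they stand.
7. If a gap remains, try local morphological single cone density multiplied by the SWS2B-positive fraction of single cones in a matching, well-labelled tile. This adjustment has yet to be validated.

Report adjusted SWS2B values as provisional, and test the lighting effect on the other three opsins with the morphological counts.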